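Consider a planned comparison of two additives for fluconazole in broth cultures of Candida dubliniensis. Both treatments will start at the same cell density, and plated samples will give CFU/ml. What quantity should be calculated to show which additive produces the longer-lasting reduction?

Each count reflects both death and division. If a population falls by D logs to its minimum and then regains R logs, its net kill is D − R. A sample taken during the fall contains no measurement of R. That term matters in Candida albicans, where fluconazole with cyclosporin A or brefeldin A kills similarly at 24 h, but only the cyclosporin cultures regrow by 72 h. Capturing both terms gives D − R = log₁₀(initial count) − log₁₀(72 h count). So plate the C. dubliniensis daily for three days, and choose the additive with the lower final count.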